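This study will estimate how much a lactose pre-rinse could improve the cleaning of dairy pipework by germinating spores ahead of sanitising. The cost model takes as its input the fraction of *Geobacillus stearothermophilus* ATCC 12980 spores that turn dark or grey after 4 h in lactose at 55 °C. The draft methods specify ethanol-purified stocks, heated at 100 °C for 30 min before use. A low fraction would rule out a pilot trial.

Germinated fractions in lactose collapse to nearly nothing when this strain receives ethanol and then heat, although each treatment separately activates it. The drafted input would therefore reject the pre-rinse because of sample handling. We will exclude doubly treated spores from the model and amend the methods to omit ethanol. Three independent crops will be washed four times in water, heated at 100 °C for 30 min, and iced for 15 min. We will score 100–150 spores per crop after lactose exposure and base the pilot decision on the model run with their mean germinated fraction.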